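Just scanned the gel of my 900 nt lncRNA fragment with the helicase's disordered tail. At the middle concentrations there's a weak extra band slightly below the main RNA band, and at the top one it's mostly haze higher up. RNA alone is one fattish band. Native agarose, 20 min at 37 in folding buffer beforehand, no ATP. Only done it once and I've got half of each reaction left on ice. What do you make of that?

My best guess is that the tail binds, compacting or refolding some RNA at the middle concentrations and forming larger aggregates or condensates at the top. One weak band on one gel is tentative, though, and cleavage could look similar.

Use the leftovers today:

1. Split each, including RNA alone, into three. Leave one portion untreated, and give the other two 0.5% SDS and 0.2 mg/mL proteinase K for 15 minutes at 37 °C.
2. Run untreated and treated portions side by side on cool native agarose. If the lower band disappears with treatment, that favours a compact complex. Haze returning to the main band means protein was holding it up.
3. Heat the third portion in formamide with EDTA and run it on a denaturing gel. Shorter fragments mean cleavage, so add RNase inhibitor or repurify the protein. Intact RNA here, with a fast native band that survives treatment, suggests refolding.

The fattish starting band may hide several conformers, so load less to see whether the faster one is already there. Then repeat with fresh reactions and finer steps around the middle concentrations, since complexes can change on ice. If the band doesn't come back, I wouldn't chase it.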